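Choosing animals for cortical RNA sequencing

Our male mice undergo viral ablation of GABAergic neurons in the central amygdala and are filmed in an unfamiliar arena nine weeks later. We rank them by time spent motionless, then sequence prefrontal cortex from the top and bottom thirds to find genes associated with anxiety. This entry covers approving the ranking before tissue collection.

1. Postpone collection. These lesions can cause epilepsy within one to two months, so your ranking could select for seizures, which themselves alter gene expression.
2. Retest lesioned mice and controls with synchronized video and EEG, covering home cage, transfer and arena. Limited observations suggest that unfamiliar surroundings provoke seizures.
3. Rank again without the periods from seizure onset to EEG recovery, because seizures and their aftermath can both register as stillness. Compare the rankings.
4. Label every sample with its seizure findings, since correcting the score cannot remove epilepsy's effects on tissue.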